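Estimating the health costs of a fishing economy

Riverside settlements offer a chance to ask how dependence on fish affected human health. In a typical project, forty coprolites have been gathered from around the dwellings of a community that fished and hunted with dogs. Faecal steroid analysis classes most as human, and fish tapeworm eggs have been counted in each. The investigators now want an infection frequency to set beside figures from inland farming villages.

The frequency is meaningful only if the specimens counted came from people. Dogs also acquire fish tapeworm, and a human steroid profile does not exclude a coprolite whose host DNA is overwhelmingly canine. Dogs fed raw scraps could thus make their owners appear heavily infected. How often the two tests disagree is unknown, so check your own assemblage.

1. Extract DNA from about 0.25 g of the interior of every specimen entering the calculation, including those without eggs.
2. Obtain 2–4 million shotgun reads, remove duplicates and reads under 24 bases, and classify the rest by lowest common ancestor against a broad database.
3. Record dog (D) and human (H) counts. Interpret D/(D+H) beside blanks, sediment and coprolites of secure origin, since no cutoff is established.
4. Confirm short fragments and terminal C-to-T damage, and consider contamination or dog meat in the diet.

Calculate the positive fraction among specimens that both tests support as human. Tabulate possibly canine and unconfirmed pieces separately, as their eggs establish only that the parasite occurred locally.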